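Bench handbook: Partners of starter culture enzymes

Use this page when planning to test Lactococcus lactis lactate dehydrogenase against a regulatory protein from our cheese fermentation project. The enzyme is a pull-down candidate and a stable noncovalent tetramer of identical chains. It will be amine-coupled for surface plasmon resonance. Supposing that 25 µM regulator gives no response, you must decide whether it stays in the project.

Retest after a brief pH pulse has reduced the enzyme's immobilized signal to a quarter. Chip-bound commercial glutathione S-transferase, a dimer, binds truncated prostacyclin synthase only when a pulse has halved its signal. Whether our enzyme does anything comparable is open, so the first blank cannot justify dropping it.

1. Couple the enzyme and an unrelated dimer lightly on adjacent channels, aiming to anchor just one subunit per molecule.

2. After confirming the blank, pulse both. Try 10 mM glycine for 30–60 seconds as a trial condition, moving from pH 3 toward pH 2 as needed.

3. Restore buffer and check that a quarter of the tetramer and half of the dimer remain. Otherwise adjust and repeat, because the test is unresolved.

4. Inject regulator from 0.1–1 µM upward, and an unrelated protein likewise. Comparable binding in either control reveals stickiness.

5. Demote a hit that stays blank. For specific, concentration-dependent binding, test a folded monomer made another way, since acid can damage proteins. Accept that monomer as a direct partner in vitro if it binds specifically.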